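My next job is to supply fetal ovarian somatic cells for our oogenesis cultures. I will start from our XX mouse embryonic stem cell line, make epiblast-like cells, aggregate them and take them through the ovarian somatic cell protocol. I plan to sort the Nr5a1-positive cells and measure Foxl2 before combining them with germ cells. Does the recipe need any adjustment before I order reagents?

I should first ask whether the fate this protocol gives is the fate I want. The two come apart when someone starts with XY cells and expects testicular cells. Those cultures turn female-like despite the Y chromosome, with high Foxl2 and almost no Sertoli-like cells, and extra FGF9 does not notably help. For that job I would add the WNT inhibitor IWR1 at 20 μM on day 4, then check on day 8 that Amh had risen and Foxl2 had fallen against vehicle.

But my line is XX, and I want cells that support oocytes. That is exactly what the original protocol is for. High Foxl2 in my Nr5a1-positive cells will be a sign of success, and I have no reason to push them toward a male fate.

I still need CHIR99021 at 14 μM for the first two days after aggregation, since early WNT activation is needed to induce Nr5a1. I will order the usual reagents, run the protocol unchanged, and sort and check the cells as planned.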